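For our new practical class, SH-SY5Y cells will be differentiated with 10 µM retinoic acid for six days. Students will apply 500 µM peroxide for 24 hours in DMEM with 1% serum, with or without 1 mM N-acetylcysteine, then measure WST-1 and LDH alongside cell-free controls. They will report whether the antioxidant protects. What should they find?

A verdict here rests on one customary condition, which can make an active substance seem inert if its working range lies elsewhere. Crystallographers meet this when a charged inhibitor leaves an enzyme's site empty at a pH that suits the natural substrate. Likewise, carnosic acid can fail in this DMEM yet rescue cells moved a day earlier into Neurobasal-A with antioxidant-free B27.

Such a miss requires a compound that the chosen medium doesn't suit. Your only compound is N-acetylcysteine, which protects in both, and you aren't using it to vouch for anything else. Students should see higher viability and less LDH release than with peroxide alone. Keep the protocol as it is.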